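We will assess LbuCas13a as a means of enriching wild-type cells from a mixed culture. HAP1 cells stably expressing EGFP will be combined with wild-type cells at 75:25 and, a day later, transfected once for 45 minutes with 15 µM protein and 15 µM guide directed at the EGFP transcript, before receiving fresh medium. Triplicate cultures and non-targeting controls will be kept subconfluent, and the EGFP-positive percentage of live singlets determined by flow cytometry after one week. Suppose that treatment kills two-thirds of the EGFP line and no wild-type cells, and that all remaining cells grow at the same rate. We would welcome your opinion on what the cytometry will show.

For every 100 starting cells, 75 are EGFP-positive and 25 are wild-type. Killing two-thirds of the former leaves 25 of each, and equal growth preserves that ratio. What remains is whether any reagent or step makes fluorescence misreport the survivors.

The nuclease and guide do more than kill: they destroy EGFP mRNA, and collateral cleavage suppresses translation, so surviving cells may dim. To alter the count, this would have to keep them below the gate on day seven. However, Cas13a leaves the gene intact, and a single dose of protein and guide is degraded and diluted within a few days. HAP1 cells divide roughly once or more per day, so a week allows about a hundredfold dilution or more, as well as time to rebuild EGFP. Dimming could distort a reading at one or two days, but should be negligible by the seventh.

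The delivery solution and concentrated complex may stress cells, but both lines share the exposure, it ends after 45 minutes, and the stated survival and growth already account for it. Fresh medium removes extracellular complex and floating dead cells. Culture plastic, trypsin and passaging should treat two HAP1 derivatives alike, and subconfluence prevents crowding from favouring either. The viability and singlet gates exclude debris and mixed doublets, while cytoplasmic EGFP is unaffected by harvesting.

The week in culture could also allow transgene silencing. A substantial share of cells would have to switch off to matter, which is unlikely in a stable line over this interval and would be visible in the non-targeting controls.

Cytometry should therefore show about 50% EGFP-positive live singlets after targeting, against about 75% in the controls, with survivors back at essentially normal brightness. Wild-type cells rise from 25% to 50%, a twofold enrichment.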